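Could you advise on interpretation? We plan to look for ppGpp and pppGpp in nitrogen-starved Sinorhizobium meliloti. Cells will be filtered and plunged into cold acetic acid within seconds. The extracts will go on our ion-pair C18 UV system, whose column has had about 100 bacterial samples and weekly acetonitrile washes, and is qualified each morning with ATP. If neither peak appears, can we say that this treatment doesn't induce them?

Most people would first ask whether the nucleotides decayed during harvest, but your quench is fast enough to put that low on the list.

I am more concerned that you would be certifying a well-used instrument with one compound and claiming the absence of others. Material left by earlier samples can interfere selectively, so a passing control says little about an analyte that sticks to that material more strongly.

Your hundred previous extracts may have left divalent metals, which bind phosphate groups and largely survive solvent washes. That is the probable reason why, with E. coli samples, ppGpp can split and partly flatten after 30–50 injections on a column that lasts 250. ATP can still look acceptable. I can't say that your column is affected, but if it is, a modest induction could sink into the baseline and be reported as none.

Inject a ppGpp standard now. Provided the column tolerates pH 8, flush it with 20–30 mL of 50 mM EDTA, pH 8.0, with 5% acetonitrile before and after, then reload the ion-pair reagent and inject again. A fouled column should give a sharper peak afterwards. Repeat the wash about every 20–25 injections.

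Next, spike extracts with both compounds at the lowest levels that would matter. Even a maintained C18 column may miss pppGpp and low ppGpp. If the spikes don't show, use a separate strong anion-exchange run, detecting at 252 nm, before reporting a negative.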